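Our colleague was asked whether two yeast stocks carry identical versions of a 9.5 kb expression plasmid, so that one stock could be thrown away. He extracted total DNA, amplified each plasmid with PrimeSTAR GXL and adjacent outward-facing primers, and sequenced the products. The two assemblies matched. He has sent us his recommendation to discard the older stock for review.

Keep both stocks and repeat the PCR with nonoverlapping, inward-facing primers spanning about 130 bp. His assemblies had to agree at roughly 50 positions, because the same oligos supplied them. With GXL, the inward pair's short amplicon leaves plenty of a second product, the complete plasmid plus the overlap, which holds both binding sites internally. Gel-purify and sequence that product, comparing each site through reads that cross its primer's 5′ boundary. Recovering differences there is expected but not directly demonstrated, so resolve mixed calls independently before discarding anything.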